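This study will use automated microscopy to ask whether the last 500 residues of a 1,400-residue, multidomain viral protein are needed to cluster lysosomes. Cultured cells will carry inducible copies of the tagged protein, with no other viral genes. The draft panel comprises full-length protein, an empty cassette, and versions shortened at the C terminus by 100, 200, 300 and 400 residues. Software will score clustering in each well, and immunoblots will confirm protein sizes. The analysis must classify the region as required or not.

Every shortened protein in the draft panel retains part of the region under test. All four could therefore share a defect, and imaging more cells would measure their failure more precisely without showing that the region is needed.

**Rationale.** A longer terminal deletion can retain partial function where shorter ones yield detectable but inactive protein. This is known from a single herpesvirus construct in cultured cells, and neither its cause nor its frequency is established. We do not expect it with our protein and readout, but will check because the added cost is small.

**Constructs.** We will add a version ending at residue 900, which lacks the entire region, regardless of how the shorter deletions perform. Two independent clones will share plates with full-length protein, the empty cassette and an inactive shorter truncation, if there is one. All will be immunoblotted.

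**Scoring.** For each independent experiment, function will be calculated as 100 × (construct score − empty score) / (full-length score − empty score). The software will not exclude cells because the tagged protein is in an unusual place, since mislocalized proteins can still work. The primary comparison will be between the 900-residue remainder and the empty cassette.

**Contingencies.** If the remainder is undetectable, we will treat its score as uninformative and move the boundary. If it accumulates without clustering lysosomes, we will measure a second endpoint, such as lysosome movement in live cells, and test folding or binding to a known partner.

**Decision rules.** If both clones reproducibly exceed the empty cassette, we will call the region dispensable in that assay and state the percentage retained. If the remainder accumulates, appears folded and is inactive at both endpoints, we will report support for a requirement. If only the partial deletions are interpretable, we will describe their effects and leave the region unclassified.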